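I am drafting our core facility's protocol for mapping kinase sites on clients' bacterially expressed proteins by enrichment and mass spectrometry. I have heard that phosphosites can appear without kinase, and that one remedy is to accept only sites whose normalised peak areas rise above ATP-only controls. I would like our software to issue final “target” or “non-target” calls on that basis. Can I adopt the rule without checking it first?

Best answer: Not for final calls. It is the sensible first attempt, but it has yet to earn that much trust, and a site that fails it could still be a target.

The effect does occur. Roughly half the sites identified on E. coli-made α-synuclein with PKR also appear with ATP alone, and one control misses about half of those. Experience is uneven from lab to lab, so test each client's batch.

Require at least three reactions with kinase and three without, equally spiked with β-casein and processed identically. Run a blank and the controls first. Where controls are clean, assign reproducible sites to the kinase preparation. Elsewhere, extract areas from every run regardless of identification, normalise to β-casein, and flag increases exceeding replicate scatter.

Check key calls independently, for example by radiolabelling wild-type protein and alanine mutants beside kinase-only reactions, remembering that one lost site among many may barely register. Make the controls mandatory now, and have the software report “rises with kinase” or “possible target”.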